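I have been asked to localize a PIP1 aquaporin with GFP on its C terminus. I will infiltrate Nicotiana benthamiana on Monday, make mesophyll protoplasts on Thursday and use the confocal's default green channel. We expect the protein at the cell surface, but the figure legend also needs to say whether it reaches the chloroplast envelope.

A rushed legend could claim two locations for a protein that has only one. Chloroplasts in this system can look edged in green through their own emission, so I cannot argue that a neat outline must be my fusion just because chlorophyll glows red. A sharper picture would still contain that edge.

What I need is a property that distinguishes GFP. I will book the lifetime system, take the labeled cell surface as my reference and see whether the chloroplast edges share a decay component with it. If they do not, my wording will be "not detected in the envelope," since I cannot exclude tiny amounts.

In case the instrument is unavailable, I will also infiltrate leaves with Agrobacterium carrying no GFP. Untouched leaves would miss any effect of infiltration stress. Two preparations, many cells and unchanged settings will tell me how bright the background gets, though not which pigment makes it.

The envelope goes in my legend only if the edge shows GFP's decay or is far brighter than those controls, and also follows an envelope marker.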